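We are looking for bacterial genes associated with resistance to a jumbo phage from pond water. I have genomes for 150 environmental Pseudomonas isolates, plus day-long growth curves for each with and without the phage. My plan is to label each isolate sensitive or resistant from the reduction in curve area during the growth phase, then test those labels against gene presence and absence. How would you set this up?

Fix the labels first. Some jumbo phages lyse their hosts only once uninfected cultures have plateaued. If yours does, growth-phase scoring will label susceptible isolates resistant, and your associations may reflect lysis timing. Use the entire first 24 hours for every isolate, dividing the area with phage by the area without it. Assign "sensitive" below 0.8, as long as control noise cannot reach that threshold. Treat the time at which the accumulating ratio first passes below 0.8 as a second, separate trait. Inspect the isolates whose labels switch, then run the association.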